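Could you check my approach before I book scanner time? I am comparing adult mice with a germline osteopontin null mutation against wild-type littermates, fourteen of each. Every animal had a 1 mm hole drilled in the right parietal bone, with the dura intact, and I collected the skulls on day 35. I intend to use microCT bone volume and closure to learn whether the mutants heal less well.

New bone in these holes comes from the outer surface, the cut edge and, for about 60%, the dural side. When a driver spares that last source, totals can conceal a deficit, and each site needs its own measurement. Your mutation is germline, however, so all three lack the gene. Go ahead with microCT. Scan with identical settings, analyze a fixed region covering the hole and its rim while blinded, and compare volume and closure using one value per mouse. Report both differences with confidence intervals.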